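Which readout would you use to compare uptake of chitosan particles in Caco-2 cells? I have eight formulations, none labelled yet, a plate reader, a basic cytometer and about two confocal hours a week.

I'd use flow cytometry with FITC-labelled chitosan, adding trypan blue just before reading to quench surface fluorescence, since chitosan sticks stubbornly to cells. Start with 50 to 100 µg/mL for two hours, include untreated and 4°C controls, and compare median fluorescence across three experiments.

- Label the polymer before making particles, dialyse away free dye, and check that size and charge are preserved.
- Use the plate reader to measure each formulation's fluorescence per microgram and correct for it, or brighter particles will look better absorbed.
- Save the confocal for z-stacks confirming internalisation of your best two or three.

If you need differentiated monolayers, which dissociate poorly, reading lysates on the plate reader is easier, though it includes bound particles. FITC dims in acidic endosomes, so choose Alexa Fluor 488 if affordable.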